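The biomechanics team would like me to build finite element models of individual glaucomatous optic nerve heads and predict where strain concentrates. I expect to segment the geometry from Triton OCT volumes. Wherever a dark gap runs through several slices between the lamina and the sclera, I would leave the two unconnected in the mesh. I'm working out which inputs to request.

Cutting that connection will reshape the local strain, so the gap has to be real. A Triton volume can contain a dark band that looks like disinsertion through many slices yet vanishes on polarization-independent imaging.

I'll request complex data from both channels of a polarization-diversity scan, taken with balanced reference powers. After recognizing the original gap in |E1 + E2|², I'll look at those coordinates in |E1|² + |E2|². Without such data, I'll report it as suspected, birefringence artifact not excluded. I'll detach the mesh only where an unshadowed gap survives.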